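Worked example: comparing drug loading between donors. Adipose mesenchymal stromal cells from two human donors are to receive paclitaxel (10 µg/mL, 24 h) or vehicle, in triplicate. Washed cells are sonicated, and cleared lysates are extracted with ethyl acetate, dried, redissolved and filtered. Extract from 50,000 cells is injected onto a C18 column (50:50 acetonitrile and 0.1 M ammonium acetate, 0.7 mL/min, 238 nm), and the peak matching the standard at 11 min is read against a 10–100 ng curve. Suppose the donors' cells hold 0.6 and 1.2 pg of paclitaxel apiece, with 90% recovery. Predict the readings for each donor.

Start with the amount of drug represented by each injection. For the first donor, 50,000 cells at 0.6 pg each contain 30,000 pg, or 30 ng, and 90% recovery leaves 27 ng. For the second, 50,000 cells at 1.2 pg each contain 60 ng, leaving 54 ng. Both amounts lie comfortably within the 10–100 ng curve.

Ethyl acetate also extracts cellular compounds, and some absorb at 238 nm, so could one be mistaken for paclitaxel? It would have to elute at 11 minutes and give a signal equivalent to several nanograms of drug to distort this comparison. Most polar metabolites stay in the aqueous phase or elute early, while most extracted lipids are retained much longer on C18 in 50% acetonitrile. Moreover, each donor's vehicle-treated cells go through the same extraction and would reveal such a peak directly. There is no reason to adjust the prediction for it.

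The vehicle extracts should show no quantifiable peak at 11 minutes. The treated triplicates should cluster around **27 ng per injection for the first donor and 54 ng for the second**. These correspond to 0.54 and 1.08 pg per cell as measured, or 0.6 and 1.2 pg after correction for recovery, a twofold difference in loading.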